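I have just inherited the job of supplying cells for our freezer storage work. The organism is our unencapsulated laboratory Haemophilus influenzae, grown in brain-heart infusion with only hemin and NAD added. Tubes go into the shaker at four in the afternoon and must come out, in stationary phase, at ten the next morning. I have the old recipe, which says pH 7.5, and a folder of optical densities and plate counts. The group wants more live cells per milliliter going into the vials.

What counts is how many cells are still alive at hour 18. My instinct is to keep the pH where they grow fastest, or nudge it up a few tenths. But they make acid as they grow and then sit in it for hours, so I should choose the start for where it leaves them at harvest. This species grows well from as high as pH 9.0, and I can hope for about four times the live count that way, probably because the extra base takes up the acid.

For each batch I will dissolve 3.7 g of powder in 90 ml of water, autoclave it at 121 °C for 15 minutes and let it cool. Only then will I titrate with 1 M NaOH, since I don't want to cook sugars in alkali. I need batches at 7.5, 8.5 and 9.0, each made up to 100 ml and passed through a 0.22 µm filter.

NAD won't keep at high pH, so the supplements go in at the last minute: hemin to 10 µg/ml and NAD to 2 µg/ml. After confirming the pH on an aliquot, I will put equal inocula into 5 ml portions in vented tubes and shake them at 200 rpm, 37 °C and 5% CO₂.

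At ten I will measure the final pH and plate dilutions. Colonies times dilution factor, divided by milliliters plated, gives me CFU/ml. Optical densities won't help, as they lump the dead in with the living. After three separate days, I will keep whichever start counts highest.

I shouldn't skip that check, because the evidence is slim and my strain may differ. I will repeat it if we change the medium or timing, or move to room air, since CO₂ also acidifies broth. Added ornithine would rule this plan out, because cells that decarboxylate it raise the pH themselves and can die off. I also need to check whether growth pH affects freezing survival.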